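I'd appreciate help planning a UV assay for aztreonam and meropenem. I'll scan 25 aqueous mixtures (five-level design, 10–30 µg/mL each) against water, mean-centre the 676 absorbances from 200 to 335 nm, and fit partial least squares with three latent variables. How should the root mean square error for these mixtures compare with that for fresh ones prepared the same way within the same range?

I start with what the detector sees. Both drugs absorb strongly here, with overlapping but different spectra, and their absorbances should add approximately according to Beer's law. Provided the design varies them independently, my 676 readings mostly describe two real concentration directions.

Could so many wavelengths let me fit 25 mixtures by chance? If the spectra held no concentration information, I might still obtain a flattering calibration, but fresh mixtures would miss by roughly 7 µg/mL or more, the standard deviation of five evenly spaced levels. For chance correlations to dominate, noise would have to rival the drug signals. Here those signals change by tenths of an absorbance unit, against noise of roughly thousandths, so the first two latent variables will follow the chemistry. The third may capture baseline drift or slight nonlinearity. If it captures random noise instead, it can make the calibration error look too small, but should do little harm to predictions.

What else could alter the signal? Near 200 nm, high absorbance, stray light and any formulation additives matter most, and meropenem slowly hydrolyses in water. With promptly scanned solutions prepared identically, I expect these effects to be small and shared by both sets. I would trim the shortest wavelengths only if they exceed the instrument's linear range.

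I therefore expect both errors to be small and comparable, with the fresh mixtures somewhat worse. Counting three factors and a mean gives a rough ratio of √(29/21), or 1.2, although PLS uses more effective degrees of freedom, so 1.5 to 2 would not surprise me. As a rough estimate, both should be a few tenths of a µg/mL or less. The plan is sound, and I would report the fresh-mixture error, using cross-validation to check whether the third factor helps.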